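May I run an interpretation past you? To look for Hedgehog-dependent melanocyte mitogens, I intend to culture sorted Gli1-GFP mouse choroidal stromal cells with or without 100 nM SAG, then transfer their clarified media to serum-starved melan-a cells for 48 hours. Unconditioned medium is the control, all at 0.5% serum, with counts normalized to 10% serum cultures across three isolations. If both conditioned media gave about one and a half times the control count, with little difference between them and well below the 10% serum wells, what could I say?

Let's draw the three media and mark what separates them. Medium from untreated stroma differs from the control by having been on cells. Medium from treated stroma adds whatever SAG induced, plus leftover SAG, since clarification will not remove a small molecule.

Could that leftover SAG drive the melanocytes directly? It would have to account for much of the 50% increase, yet we get the same increase from medium that never contained it. To rescue that explanation, we would need SAG to suppress the stromal activity while replacing it with a direct effect of nearly equal size. That is an unlikely coincidence. Carryover would matter much more if the SAG arm had come out higher.

Next we ask whether a real difference could be hidden. The 10% serum wells show that the cells can reach much higher counts, so a general growth ceiling is unlikely, and dividing every arm by that reference preserves their ratios. At the stromal end, we need SAG to have raised pathway activity. A dose of 100 nM is normally effective, these cells were selected for Hedgehog responsiveness, and sorting separates them from their endothelial ligand source. Failed stimulation or an already maximal baseline is therefore not our leading explanation, although measuring Gli1 or Ptch1 induction would strengthen the negative result.

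We could say that choroidal stromal cells condition the medium in a way that modestly increases melan-a numbers, consistent with a secreted growth-supporting factor, and that SAG does not detectably increase this activity. The experiment would thus give no evidence for a Hedgehog-induced soluble mitogen under these conditions. Counts alone do not separate proliferation from survival, so we would need something like EdU incorporation before calling the activity mitogenic, and contact-dependent or short-lived signals in the tissue would remain untested.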